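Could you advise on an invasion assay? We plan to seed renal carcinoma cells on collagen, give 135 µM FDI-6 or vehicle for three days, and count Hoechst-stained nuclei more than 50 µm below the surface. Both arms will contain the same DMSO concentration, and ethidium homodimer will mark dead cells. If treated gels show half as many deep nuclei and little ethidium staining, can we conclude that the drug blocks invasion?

Most people would ask about solvent effects at that dose, but your matched DMSO covers those. My concern is that a cell must display a signal to be counted, while you are applying something that may harm it. When damage weakens the identifying signal, the most affected cells seem not to be there. Immunologists meet this when receptor-binding probes miss impaired T cells in tumors, probably because their receptors are too sparse or bind too weakly.

Your identifying signal is nuclear staining. A cell that invades and then loses it would be scored as never having arrived, so you could report inhibition with invasion unchanged.

This exposure can leave about half the cells of a renal carcinoma line without a Hoechst-visible nucleus, enough to explain your whole result. Nobody knows why, and ethidium may not flag them. Nuclear fragments can also be counted separately, so no simple correction will work.

Stain the live gels for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, adding 5 µg/mL Hoechst for the last 8 minutes. Outline bodies from calcein without nuclear seeds, add the dead cells, and check transmitted light for dim ones. Then compare the share of bodies below 50 µm, reporting absent and fragmented nuclei as separate outcomes.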